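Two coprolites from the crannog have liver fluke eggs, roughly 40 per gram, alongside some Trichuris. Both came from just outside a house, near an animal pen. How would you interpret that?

My best bet is livestock dung, probably from sheep or cattle grazing wet pasture. Assuming the fluke is Fasciola, that explains both parasites and the location. Forty eggs per gram is credible, but says little about disease severity because shedding and preservation vary so much.

Next I'd consider a pig, which can carry both, or a dog or person who ate infected liver and simply passed the eggs. True human infection from waterside plants is less likely, and eggs alone can't establish it.

The quickest check is the sieve residue. Abundant chewed grass suggests a ruminant, corroded bone a dog, and bran with fruit seeds a person or pig. Then measure about 30 Trichuris eggs if you can, recording whether the plugs survive. Lengths of 50 to 58 micrometres with plugs fit human whipworm, although pig whipworm overlaps, while 70 or more favours ruminants or dogs. If the host remains unclear, request faecal sterols and bile acids together. Dog faeces may give a human-like profile, so confirm a human result with shotgun sequencing for host DNA before attributing the parasites to people.

Also count eggs in the coprolite cores, adjacent sediment and pen floor. Eggs concentrated in the cores belong there, whereas eggs confined to surfaces and sediment suggest runoff.

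For now, I'd report liver fluke at the settlement, probably in livestock. Check any mollusc samples for Galba truncatula, the snail host, which would support local transmission.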